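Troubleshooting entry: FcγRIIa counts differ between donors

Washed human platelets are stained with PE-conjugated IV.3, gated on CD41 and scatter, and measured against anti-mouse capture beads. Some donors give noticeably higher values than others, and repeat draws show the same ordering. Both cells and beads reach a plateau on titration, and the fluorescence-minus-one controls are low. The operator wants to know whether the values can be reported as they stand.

Report the values using the usual calibration, subtracting converted background from converted signal to give antibody-binding sites per platelet.

Saturating IV.3 can inflate counts on cells that also carry FcγRIIb, such as basophils, which need unlabeled aglycosylated 2B6 in each measurement tube. Platelets lack FcγRIIb, so that block is unnecessary here, and reproducible differences can be read as donor variation in FcγRIIa.

Evidence for the cross-reaction varies by laboratory. If you later count leukocytes, check it by seeing whether 2B6 removes IV.3 staining from B cells.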